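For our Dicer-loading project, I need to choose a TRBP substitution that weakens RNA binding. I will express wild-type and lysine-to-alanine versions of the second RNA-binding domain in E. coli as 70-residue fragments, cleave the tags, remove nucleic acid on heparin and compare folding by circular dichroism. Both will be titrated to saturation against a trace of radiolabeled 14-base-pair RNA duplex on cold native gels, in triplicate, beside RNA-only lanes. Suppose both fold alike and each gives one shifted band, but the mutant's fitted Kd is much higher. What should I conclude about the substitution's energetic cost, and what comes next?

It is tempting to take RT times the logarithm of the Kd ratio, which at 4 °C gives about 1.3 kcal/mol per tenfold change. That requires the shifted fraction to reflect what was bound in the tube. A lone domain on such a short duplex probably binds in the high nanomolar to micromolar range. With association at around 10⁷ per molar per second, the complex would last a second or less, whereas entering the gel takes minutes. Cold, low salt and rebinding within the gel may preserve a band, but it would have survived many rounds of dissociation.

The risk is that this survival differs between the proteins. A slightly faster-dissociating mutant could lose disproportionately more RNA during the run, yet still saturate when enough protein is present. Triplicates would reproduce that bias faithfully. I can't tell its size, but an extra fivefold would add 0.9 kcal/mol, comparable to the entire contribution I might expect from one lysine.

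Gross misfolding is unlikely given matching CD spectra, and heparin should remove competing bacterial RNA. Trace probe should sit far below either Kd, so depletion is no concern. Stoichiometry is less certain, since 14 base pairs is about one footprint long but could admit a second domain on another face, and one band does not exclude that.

Does anything in these results suggest that the two fits describe different reactions? Each protein is a single untagged domain, with no partner domains to assemble through, and the duplex leaves little room for extra copies. Both fold alike and saturate into one band, so the simplest reading is the same complex formed with different affinity. Serious loss during the run would tend to leave a smear, and I can limit its effect by measuring disappearance of free RNA on the same images. Some bias may remain, which is a reason to name the method alongside the estimate.

I will conclude that the substitution weakens binding and calculate ΔΔG = RT ln(Kd mutant/Kd wild type), with uncertainty from the triplicates. I will report it as the cost measured by gel shift for this isolated domain, duplex and buffer. Next I will put the substitution into full-length TRBP and test RNA binding and Dicer loading, since the other domains may change the size of the defect.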